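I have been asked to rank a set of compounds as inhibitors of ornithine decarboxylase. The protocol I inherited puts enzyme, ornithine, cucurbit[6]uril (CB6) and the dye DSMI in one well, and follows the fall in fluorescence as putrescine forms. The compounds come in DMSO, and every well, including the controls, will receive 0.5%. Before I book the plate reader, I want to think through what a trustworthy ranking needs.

Fluorescence in this assay reports how much dye is bound to CB6, so anything that occupies CB6 lowers it. DMSO does that. It binds weakly, but 0.5% is 70 mM, set against a micromolar reporter. The fraction of signal left is roughly 1/(1 + DMSO%/0.056), which means half at 0.056% and a tenth in my wells. Matched controls would be equally dim and would give me none of that range back.

So I need about 0.005% DMSO or less at detection. That limit rests on thin evidence and varies with reporter and buffer concentrations. I will first titrate DMSO from zero to 0.5% against the complex and against dye alone, which should be unaffected. At each level, my window is the reading without putrescine minus the reading with saturating putrescine.

Compounds that dissolve in water can stay in the continuous assay. So can potent ones, since a 20 mM stock gives 1 µM at 0.005%.

For the rest, I will run the reaction without reporter, dilute timed aliquots into CB6/DSMI and read promptly. The minimum dilution is the reaction's DMSO divided by my limit, so 0.5/0.005 means 100-fold.

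That costs sensitivity, because 50 µM ornithine then yields at most 0.5 µM putrescine. Standards with matched substrate and solvent will tell me how much ornithine, enzyme and time I need. I must remember that extra substrate makes competitive inhibitors look weaker. I will also use 10 mM Tris if the pH holds, which widens the window without curing the interference. If the product is still undetectable, I will consider derivatising it with the fluorogenic reagent DAB.

Before ranking anything, I want enzyme-free vehicle wells to be nearly as bright as solvent-free wells and to drop similarly with a putrescine spike. I will also test each compound without enzyme, in case it binds CB6. Only then will I call a high, steady trace inhibition.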